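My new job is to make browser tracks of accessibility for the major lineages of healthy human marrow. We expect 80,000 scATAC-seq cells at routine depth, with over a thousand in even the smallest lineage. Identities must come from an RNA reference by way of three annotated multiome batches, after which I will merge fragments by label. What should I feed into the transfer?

Thin coverage of the smallest track is the obvious fear, but a thousand merged cells should give a serviceable profile. The weak point comes earlier, when each cell must be identified alone from a mostly empty record. Many rarely observed variables can make poorer predictors than fewer, better sampled totals.

Since I want enhancers in the tracks, it is tempting to classify on peaks too. But any extra mislabelled cells will carry their fragments into another lineage's track, making specific elements look shared.

Labelling and display can use different inputs. In this tissue, gene activity can give more accurate broad labels than peaks, despite the bridge being able to accept either. Relief from sparsity is the probable explanation, though it has not been shown directly.

So I will total fragments over each gene and its upstream 2 kb, processing bridge and query identically. In Seurat, I will build the bridge's ATAC reduction from those totals and project the query into it. I will check the choice against peaks by predicting two multiome batches through the third, in every arrangement, and averaging per-type error. Only once the labels are fixed will I return to the full fragments to draw the tracks.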